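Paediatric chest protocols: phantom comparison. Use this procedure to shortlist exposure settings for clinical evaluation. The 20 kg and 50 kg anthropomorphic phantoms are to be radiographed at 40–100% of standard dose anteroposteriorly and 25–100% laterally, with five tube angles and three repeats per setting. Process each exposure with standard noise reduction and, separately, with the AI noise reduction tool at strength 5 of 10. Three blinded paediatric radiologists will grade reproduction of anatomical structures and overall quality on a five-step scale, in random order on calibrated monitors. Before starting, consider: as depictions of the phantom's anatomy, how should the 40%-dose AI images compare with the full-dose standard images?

At unchanged tube voltage, reducing the dose to 40% raises relative quantum noise by a factor of roughly 1.6, while subject contrast and geometric sharpness stay essentially the same. The ribs, spine, heart border, diaphragm, trachea and larger lung markings are therefore still recorded. Learned noise reduction generally preserves edges better than conventional smoothing, so it should offset much of this moderate increase in grain.

Could the tool produce a cleaner picture by inventing or distorting anatomy? That risk is greatest when the signal is so weak or incomplete that the software must guess what was there. Here it is working at middle strength on a complete projection in which the graded structures remain visible. Each exposure also has a conventionally processed twin, and the same fixed anatomy is imaged repeatedly and at full dose. A false line arising from noise would not recur across repeats, and radiologists grading anatomical reproduction would mark down a distorted contour. Invented anatomy is therefore unlikely to drive the comparison, although the faintest fine markings may look slightly softer.

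Expect the 40%-dose AI images to show the phantom's anatomy faithfully, with grades broadly comparable to those of the full-dose standard images and better than those of standard processing at 40%. Shortlist for clinical evaluation the lowest settings at which the grades hold up for each phantom and projection.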